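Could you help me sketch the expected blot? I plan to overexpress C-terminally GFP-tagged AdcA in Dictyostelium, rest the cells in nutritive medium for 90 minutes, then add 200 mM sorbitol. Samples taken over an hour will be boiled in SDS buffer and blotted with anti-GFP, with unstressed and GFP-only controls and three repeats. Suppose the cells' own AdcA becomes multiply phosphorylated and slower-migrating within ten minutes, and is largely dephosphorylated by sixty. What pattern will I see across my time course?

Multiple phosphates often slow a protein in SDS gels by more than their mass would suggest, because they alter SDS binding. Boiling the cells in SDS quickly stops kinases and phosphatases, so each lane preserves the state at sampling. Anti-GFP will show only the fusion, running about 27 kDa above native AdcA, so your blot depends on the fusion being treated like the cells' own protein.

Could the tag or the overexpression prevent that? GFP would have to mask the sites or the kinase's docking surface, or mislocalise the protein. It folds as a separate domain at one end, and nothing here points to such interference. Excess substrate would have to overwhelm the kinase, but each kinase molecule can turn over many substrates in ten minutes. A moderate overload would leave more unshifted protein or slightly stretch the timing while preserving the rise and fall. I would therefore expect the fusion to follow native AdcA.

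At time zero, you should see one main band at the fusion's basal position. Within the first few minutes of sorbitol, a slower band or short smear should appear above it, becoming prominent by about ten minutes as the lower band weakens. The individual phosphorylated forms may not resolve, and the gap will probably look somewhat smaller than for the untagged protein. Over the following samples, signal should move back down, until at sixty minutes the lane looks much like time zero, perhaps with a faint upper remnant. Total signal per lane should stay roughly constant.

Unstressed cells should keep the basal pattern throughout, and GFP alone should run near 27 kDa without shifting. For your sketch, draw a band that steps up by ten minutes and settles back by sixty.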